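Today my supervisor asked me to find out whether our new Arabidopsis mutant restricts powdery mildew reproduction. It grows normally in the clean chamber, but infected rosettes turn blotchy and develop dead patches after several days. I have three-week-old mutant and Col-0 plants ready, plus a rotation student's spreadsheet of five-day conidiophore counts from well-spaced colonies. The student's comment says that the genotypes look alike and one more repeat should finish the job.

Each number in that spreadsheet comes from a lone spore feeding on living epidermis for five days. With so little fungus present, the mutant might take a week to form lesions. Repeating the assay could simply reproduce a false negative.

I need a stronger challenge and a later harvest. I'll dust both genotypes together with around 100 conidia/mm², using agar-coated coverslips to see what lands. At seven days I'll stain a leaf from each of twelve plants per genotype with trypan blue. The colonies will have run together, so each plant's score will be its mature conidiophores in five random 0.16 mm² fields, divided by 0.8 mm². Dead and blank fields stay in.

I'll keep a sparse set for early hyphal growth and day-five counts, leave some plants uninoculated, and repeat everything independently. The timing is only a starting guess for this mutant, so daily photographs must show lesions well before harvest. If only late sporulation drops, I'll report probable late-acting resistance, leaving open whether cell death causes it.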